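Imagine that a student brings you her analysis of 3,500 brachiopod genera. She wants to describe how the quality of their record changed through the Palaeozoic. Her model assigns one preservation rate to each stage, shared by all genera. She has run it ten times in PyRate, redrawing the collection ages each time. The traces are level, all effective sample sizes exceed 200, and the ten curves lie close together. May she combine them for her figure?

Yes, she may. You might remember that big datasets can fool us when Gibbs sampling is combined with -mG, the Gamma model of preservation differences among lineages. Each chain can then look steady while the replicates disagree wildly. But her genera share one rate per stage, so she hasn't used -mG. Without it, Gibbs and Metropolis-Hastings give virtually the same estimates, and she has already seen that her replicates agree. She should remove burn-in, pool as usual, and note in the caption that preservation differences among genera were not modelled.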